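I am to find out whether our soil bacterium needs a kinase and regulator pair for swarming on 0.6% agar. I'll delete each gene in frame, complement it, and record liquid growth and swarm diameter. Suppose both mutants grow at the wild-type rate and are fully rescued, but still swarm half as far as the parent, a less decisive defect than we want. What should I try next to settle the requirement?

Slow growth would be everyone's first worry, but the normal growth rates would dispose of that.

My temptation would be to stiffen the agar until the difference looked impressive. Yet I'd still be judging a whole unit from strains that keep part of it, and a retained part can spoil something that would otherwise work. People displaying receptors on yeast meet this when a short greasy segment, left on the construct, lowers display, probably by making the protein clump. Trimming more improves it.

What would I be leaving in? Without its regulator, my kinase might phosphorylate other regulators. Without its kinase, my regulator might collect phosphate elsewhere and have nothing to switch it off. Even that modest defect could therefore overstate the system's role. I can't assume so, since the precedent is a single system and the cross-talk is unproven. But rescue wouldn't reassure me, because returning the missing protein also gives the survivor its partner back.

Two defective singles are compatible with a normal double, so the double comes next. I'll make it unmarked and in frame, with no functional domains left, and run it beside both singles and the parent. If it has a defect that restoring both genes corrects, the system is needed for normal swarming. If its confidence interval excludes a meaningful defect, I'll report the system as dispensable on these plates.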